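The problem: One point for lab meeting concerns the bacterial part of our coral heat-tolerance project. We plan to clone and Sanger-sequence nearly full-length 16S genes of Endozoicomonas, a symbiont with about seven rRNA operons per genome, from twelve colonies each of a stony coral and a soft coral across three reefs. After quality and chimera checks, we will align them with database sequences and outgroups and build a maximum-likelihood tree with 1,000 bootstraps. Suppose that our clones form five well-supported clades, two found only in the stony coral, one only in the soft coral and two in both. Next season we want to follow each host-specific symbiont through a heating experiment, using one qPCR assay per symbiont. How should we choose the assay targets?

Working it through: The tempting choice is one assay for each of the three host-specific clades, so I would first ask what a clade represents. Chimeras could create false branches, but you have screened for them, and they would be unlikely to recur across independent colonies. Poor phylogenetic resolution is also an unlikely problem, given nearly full-length sequences and strong support.

The cloning step is harder to dismiss. Each plasmid captures one gene copy and separates it from the other six or so in that genome. Those copies need not be identical, and there is experimental evidence in Endozoicomonas, though limited, that they can differ appreciably. One bacterium could therefore contribute to several clades. Bootstraps would not reveal this, because the sequence differences are real. Nor would replication across reefs, because the copies travel together.

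Your two stony-coral clades could thus be two symbionts or two operon types within one. A host-specific clade could even share a genome with a clade found in both corals. If two assays tracked the same organism, their matching responses to heat would look like independent agreement between symbionts, while unequal copy numbers would look like different abundances.

Could the existing data settle it? Copies from one genome should occur together at a steady ratio, whereas separate organisms can vary independently. However, small clone libraries estimate ratios poorly, and two real symbionts can also covary. You need evidence of which sequences share a genome.

I am confident that the tree alone cannot tell you how many assays to build, although shared genomes remain a risk and not a finding. Before ordering primers, obtain long-read genomes from isolates or bacteria-enriched DNA from a few colonies of each host, and place all their 16S copies on your tree. Then design one assay per distinct host-specific genome lineage, targeting a discriminating single-copy protein-coding gene, and confirm its specificity on your existing DNA from both corals. Let the genomes set the number of assays, even if it turns out to be fewer than three.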